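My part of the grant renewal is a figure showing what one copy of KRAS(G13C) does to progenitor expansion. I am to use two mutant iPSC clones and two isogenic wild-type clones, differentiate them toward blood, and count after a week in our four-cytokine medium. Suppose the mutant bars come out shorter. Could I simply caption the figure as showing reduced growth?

Each count reflects division minus death under the cytokines I supply. With SCF and FLT3L only, mutant progenitors like mine cycle more and die less than wild type, but with IL-3 they finish behind. My caption would therefore overgeneralize. Since labs get differing results, I need to see what our clones do. I'll add SCF/FLT3L wells with and without IL-3, and collect bead counts, EdU and Annexin V/7-AAD from three differentiations. I expect opposite rankings, and I'll draw one panel per medium, captioned with its measured direction.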